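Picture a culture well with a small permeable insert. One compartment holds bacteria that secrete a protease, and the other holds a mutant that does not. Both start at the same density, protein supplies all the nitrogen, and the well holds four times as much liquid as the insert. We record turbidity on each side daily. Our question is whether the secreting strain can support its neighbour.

Those readings arise from a feedback loop. Enzyme releases food, food builds producers, and producers release more enzyme. Mutants draw food out of that loop without contributing, and the membrane does not stop them.

You might expect fewer producers just to lengthen the lag, but the loop can fail altogether. So multiply density by volume for each side, and divide the mutant count by the total. With producers in the well, you get 20% mutants, and in Bacillus both strains can thrive. With producers in the insert, you get 80%, and neither may grow measurably. Your choice of compartment set the ratio.

Will that hold for your organism? Reports are mixed, and some mixtures catch up with pure producers or even beat them. Find out by holding the layout constant, varying both ratio and protein concentration, and waiting for each culture's own plateau. Include producers opposite cell-free medium to account for dilution, and repeat on glutamate, where both strains should grow. Then judge total yield, because mutants can gain share while the harvest shrinks.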